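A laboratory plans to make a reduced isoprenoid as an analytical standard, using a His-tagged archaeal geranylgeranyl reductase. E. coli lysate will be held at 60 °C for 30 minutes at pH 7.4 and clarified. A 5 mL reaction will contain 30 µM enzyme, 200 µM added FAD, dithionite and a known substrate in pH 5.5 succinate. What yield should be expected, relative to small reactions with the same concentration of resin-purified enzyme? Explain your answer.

Model answer: Loss of flavin during heating might seem the main danger, but the reaction supplies FAD in excess.

The weak point is that two preparations with different histories are treated as interchangeable because their concentrations match before use. That figure records only what is dissolved in the stock. When the surroundings change, one preparation may stay dissolved while the other does not.

Here the change is from neutral buffer to acidic succinate. Heat-enriched reductase largely precipitates at pH 5.5, whereas affinity-purified reductase stays in solution. Heating may subtly damage it, or leftover host proteins and nucleic acids may aggregate with it, but neither explanation is established. The yield should therefore be lower, although the sparse evidence cannot say by how much. The laboratory would waste substrate and might blame the larger volume.

It should use unheated metal-affinity purification, even though making a standard seems not to demand pure protein. The enzyme required, in milligrams, is 30 × 5 × its mass in kDa / 1000, and optimized autoinduction culture supplies roughly 0.15 mg per millilitre. Clarified lysate should be bound to cobalt or nickel resin, washed at neutral pH and eluted in a small volume at pH 7.4, because acidic elution lowers recovery. The enzyme should first meet pH 5.5 when the reaction is put together.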